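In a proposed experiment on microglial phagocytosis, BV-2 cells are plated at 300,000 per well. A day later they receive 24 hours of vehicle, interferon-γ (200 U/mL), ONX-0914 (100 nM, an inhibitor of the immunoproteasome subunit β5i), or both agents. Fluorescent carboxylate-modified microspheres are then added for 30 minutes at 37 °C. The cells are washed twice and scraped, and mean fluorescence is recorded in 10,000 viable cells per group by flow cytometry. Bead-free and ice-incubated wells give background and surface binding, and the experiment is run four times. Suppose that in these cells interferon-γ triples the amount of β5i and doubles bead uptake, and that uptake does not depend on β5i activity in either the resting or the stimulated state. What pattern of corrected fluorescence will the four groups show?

Cell fluorescence rises with bead number, and subtracting the ice-incubated signal removes autofluorescence and surface binding, leaving a measure of uptake. ONX-0914 covalently inhibits β5i. Could it alter uptake through another target? That would most plausibly require substantial inhibition of the constitutive proteasome, but 100 nM is within its immunoproteasome-selective range, so general protein turnover should continue.

Relative to vehicle at 1, corrected fluorescence will therefore be about 1 with ONX-0914 alone, 2 with interferon-γ and 2 with both. Interferon-γ increases β5i and phagocytosis in parallel, so inhibiting the extra β5i leaves the doubling in uptake intact.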